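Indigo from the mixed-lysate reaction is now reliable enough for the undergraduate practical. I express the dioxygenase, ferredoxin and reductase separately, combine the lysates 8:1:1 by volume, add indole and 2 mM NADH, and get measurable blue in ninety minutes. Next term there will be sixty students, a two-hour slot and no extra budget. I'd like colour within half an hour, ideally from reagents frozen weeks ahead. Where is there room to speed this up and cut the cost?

The biggest gain is probably in the ratio, because at 8:1:1 the oxygenase may be starved of ferredoxin. Compare it with 6:3:1, 4:5:1 and 4:4:2 at constant total volume, scoring blue at 15 and 30 minutes. Then increase the lysate concentration by breaking cells in half as much buffer.

NADH is the main cost, and lysate wastes much of it. Scaling down to 200 µL is the easiest saving. Also try 0.5 mM NADH, regenerated with 20 mM glucose and glucose dehydrogenase if you can borrow the enzyme or an expression strain.

Both the enzyme and indigo formation need oxygen, so shake in 2 mL tubes at about 30 °C and leave out DTT. Test 0.25 to 2 mM indole, since excess can inhibit, and try 50 µM fresh ferrous sulfate to restore lost iron.

Freeze the lysates separately with 10% glycerol in bench-sized aliquots at −80 °C, and make NADH fresh on the day. Prepare one pooled batch with 20% spare, then rehearse with aliquots frozen for a fortnight.

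If it remains slow, have students start reactions before your introduction and spin the tubes at the end, as a blue pellet shows up well before a faint suspension does. Whole cells coexpressing all the components are the cheapest fallback, needing glucose instead of NADH, although you lose the mixing exercise.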